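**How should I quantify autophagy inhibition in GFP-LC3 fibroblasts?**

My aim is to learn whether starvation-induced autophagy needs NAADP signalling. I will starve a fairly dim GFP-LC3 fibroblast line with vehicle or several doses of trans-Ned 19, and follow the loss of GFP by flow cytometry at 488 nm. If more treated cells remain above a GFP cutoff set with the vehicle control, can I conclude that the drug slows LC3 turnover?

You need another control first. Your assay reads leftover green signal as undegraded LC3, so any signal added by treatment would imitate a block in autophagy. In mouse CD4+ T cells, trans-Ned 19 adds GFP-channel signal even without UV excitation, and that light seems to come from the compound itself. I would test for the same behaviour in fibroblasts before assuming it either way, particularly with a dim line sitting near the cutoff.

Starve the parental fibroblasts, which lack GFP-LC3, in vehicle or your highest dose. Keep timing, harvesting and cytometer settings the same as for the reporter line. Draw the cutoff on the vehicle sample, then see whether the treated histogram moves or spills further over it.

If it does neither, use the shared cutoff. If it does either, one way forward is to starve parental cells at every dose, set a cutoff at the same percentile of each, and apply it only to GFP-LC3 cells at that dose. Follow up a role for NAADP if the treated cells still retain more GFP under those gates.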